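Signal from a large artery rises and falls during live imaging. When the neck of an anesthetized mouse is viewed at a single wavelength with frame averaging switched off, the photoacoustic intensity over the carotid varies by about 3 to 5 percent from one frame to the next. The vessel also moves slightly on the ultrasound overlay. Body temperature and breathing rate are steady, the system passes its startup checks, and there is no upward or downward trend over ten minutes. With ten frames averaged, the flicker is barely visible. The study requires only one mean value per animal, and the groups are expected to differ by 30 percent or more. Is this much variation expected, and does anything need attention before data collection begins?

Yes, this is expected, and nothing needs fixing. The carotid expands and shifts with every heartbeat, breathing adds a little movement, and laser energy varies by a few percent between pulses. Each unaveraged frame catches a different point in the cardiac cycle, so a 3 to 5 percent flicker is ordinary. Averaging ten frames should reduce it to roughly 1 to 2 percent, far below the expected group difference.

Keep the averaging on, record for 10 to 30 seconds once the animal is stable, and take the mean over that recording. Draw the region of interest just large enough to contain the vessel throughout its movement, using the same rule for every mouse. Cardiac gating is unnecessary for this purpose.

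Differences in setup between animals will matter more than the flicker. Keep wavelength, gain, vessel depth, anesthetic level, inspired oxygen and body temperature consistent, use bubble-free gel, and avoid pressing on the neck. Alternate animals from the different groups within each session so that daily variation affects them equally.

On the first mouse, it is worth lifting and repositioning the probe three times to get a repeatability figure for the methods section. Data collection can go ahead as planned.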